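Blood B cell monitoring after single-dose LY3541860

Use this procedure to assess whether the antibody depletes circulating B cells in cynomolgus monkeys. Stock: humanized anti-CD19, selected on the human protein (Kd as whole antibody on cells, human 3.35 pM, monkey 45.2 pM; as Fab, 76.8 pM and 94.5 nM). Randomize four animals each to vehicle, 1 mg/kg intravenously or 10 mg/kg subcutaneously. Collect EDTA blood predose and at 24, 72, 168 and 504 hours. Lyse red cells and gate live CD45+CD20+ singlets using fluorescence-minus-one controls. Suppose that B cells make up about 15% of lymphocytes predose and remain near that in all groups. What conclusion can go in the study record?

My first worry is that weak binding to monkey CD19 could leave too little antibody on the cells to test depletion. The Fab binds about 1,200-fold more weakly than in humans, but the animals receive whole antibody, whose bivalent binding on cells is only about 13-fold weaker, at 45 pM. A 1 mg/kg dose is roughly 7 nmol/kg, giving about 150 nM in 45 ml/kg of plasma. That is some 3,000 times the relevant Kd, and even exceeds the Fab value.

Could the antibody run out? Allowing roughly ten billion B cells per kilogram and 20,000 CD19 molecules each, I get 0.3 nmol/kg of target, a twentieth of the lower dose. Even with distribution and a pessimistic two-day half-life, several nanomolar should remain at a week. Target turnover or anti-drug antibodies could erode exposure by 504 hours, but depleting antibodies clear blood B cells within hours to days, so the earlier samples would catch it. The subcutaneous dose absorbs over a few days and adds severalfold more margin.

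I also wonder whether percentages could conceal a loss. Other lymphocytes would have to fall in proportion at every time point, which is unlikely, and gating on CD20 avoids masking by the drug.

I would record that single doses of LY3541860 at 1 mg/kg intravenously or 10 mg/kg subcutaneously produced no detectable depletion of circulating CD20+ B cells, measured as a share of lymphocytes, through 21 days relative to vehicle and predose. This supports a non-depleting antibody in monkey blood; tissue B cells were not assessed.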